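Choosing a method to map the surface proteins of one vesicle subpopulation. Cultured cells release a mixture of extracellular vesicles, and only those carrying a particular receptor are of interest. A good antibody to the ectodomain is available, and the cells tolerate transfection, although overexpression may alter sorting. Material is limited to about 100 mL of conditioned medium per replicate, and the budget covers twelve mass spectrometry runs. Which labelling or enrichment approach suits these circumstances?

Immunocapture of the native vesicles, combined with surface biotinylation, is the best fit. It uses the available antibody, avoids overexpression and samples the whole vesicle surface.

Clear the medium at 300 and 2,000 × g, concentrate it to 0.5 mL on a 100 kDa filter, and run size exclusion in PBS. Label with about 0.5 mM sulfo-NHS-SS-biotin for 30 minutes on ice, quench with glycine and remove the free reagent. Capture overnight with 5 to 10 µg of antibody covalently coupled to magnetic beads, then wash, lyse and enrich on streptavidin. Elute by reduction and analyse by DIA.

Spend the twelve runs on four replicates each of receptor capture, isotype control and total surface-labelled vesicles, splitting each harvest between them. First confirm by blot that capture depletes the receptor and that biotinylation spares the epitope. If it does not, label after capture.

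The main risk is low yield after two enrichments. If the pilot signal is faint, digest the captured vesicles directly, infer surface exposure from known topology and validate the key hits by antibody staining.

Antibody-directed HRP labelling with biotin-tyramide is better when the receptor's neighbours are the question, or when capture is inefficient, although it favours nearby proteins. An APEX2 fusion is worthwhile only if the antibody fails on intact vesicles, and is best expressed at endogenous levels.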